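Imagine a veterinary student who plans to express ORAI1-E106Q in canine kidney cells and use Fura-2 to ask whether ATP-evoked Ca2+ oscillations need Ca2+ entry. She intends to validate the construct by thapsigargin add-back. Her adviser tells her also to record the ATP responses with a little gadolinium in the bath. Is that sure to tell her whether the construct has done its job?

Yes, provided every group fires initially and gadolinium makes her normally oscillating controls run down, as it does in HEK293 cells. Without that comparison, she's guessing. E106Q can flatten the HEK293 add-back and leave spikes running, yet it largely stops oscillations in HSG salivary cells. Her cells could go either way.

So record controls and confirmed expressers for 15 minutes, with and without 5 µM Gd3+. If gadolinium cuts the mutant's late spikes, the block is partial. Call it complete only when the mutant alone fades like treated controls and gadolinium changes nothing further.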